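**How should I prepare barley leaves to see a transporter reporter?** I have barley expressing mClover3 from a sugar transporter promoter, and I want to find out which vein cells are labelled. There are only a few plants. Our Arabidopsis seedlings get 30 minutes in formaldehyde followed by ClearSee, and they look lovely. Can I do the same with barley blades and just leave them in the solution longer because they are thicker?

Longer clearing may improve transparency, but your bigger risk is underfixation. In rice blades, briefly fixed mClover3 can go dark in ClearSee, making positive cells look negative. Survival depends on the individual protein: mTurquoise2, mKOκ and tdTomato need only 1.5 hours, mClover3 needs scraping plus three hours, and mNeonGreen fares badly even when fixed overnight.

That guidance is qualitative and comes from rice, so test it on one barley leaf known to express your reporter.

Scrape the upper surface two or three times with a razor, keeping it moist, and image one portion alive in PBS. Cut the remainder into 5 mm lengths in fresh 4% formaldehyde plus 0.1% Silwet L-77. Vacuum-fix for three hours at room temperature, with five initial release cycles and another every 15 minutes. Wash twice in PBS, a minute each time, and image a second portion. Clear the rest and image it at the same depth and settings.

Run wild type alongside for background. Proceed if shallow cells stay bright and the veins are undamaged. Otherwise, adjust the scraping and fixation, or work with live tissue.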